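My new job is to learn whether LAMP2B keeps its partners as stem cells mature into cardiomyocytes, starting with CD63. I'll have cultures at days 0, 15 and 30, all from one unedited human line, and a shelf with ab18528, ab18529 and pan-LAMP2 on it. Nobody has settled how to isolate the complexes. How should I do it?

Differences in genetic background would be the first objection, but a single line supplies every stage. What bothers me is following one member of a protein family while the family's proportions may be shifting. If the capture admits a relative, changes in that relative's abundance will read as changes in my target's binding.

A fall in LAMP2A, which associates with CD63 and Alix, could thus persuade me that LAMP2B lets go of CD63 during maturation.

I would naturally reach for anti-LAMP2B ab18529, but it can precipitate a good deal of LAMP2A too, probably through cross-reactivity. I don't know how much in heart cells, so I'll probe its eluate with anti-LAMP2A ab18528 at every stage. If the capture is mixed, I'll knock out exon 9A in the parent line and repeat the differentiation, checking inputs for LAMP2B and CD63. I'll credit LAMP2B only with signal that remains in those cells and is missing from a LAMP2B-null control.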